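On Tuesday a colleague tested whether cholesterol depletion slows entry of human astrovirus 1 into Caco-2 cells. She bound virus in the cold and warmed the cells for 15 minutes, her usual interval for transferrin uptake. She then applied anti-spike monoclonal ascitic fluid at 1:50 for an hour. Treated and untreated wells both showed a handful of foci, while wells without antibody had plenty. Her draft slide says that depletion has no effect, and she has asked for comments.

The slide's conclusion is unsupported, because the untreated wells had almost no signal to lose. Transferrin timing says little about when this virus becomes resistant to antibody. Even genome release, halfway at around 45 minutes, sets no ceiling. Half-escape can take about an hour with a monoclonal and twice that with polyclonal serum. Her interval is closer to what suits metapneumovirus, which can be mostly beyond neutralization in ten minutes.

These figures come from few systems, so she should measure her own. Holding the antibody dilution, exposure and temperature constant, she should stop untreated wells at 0, 30, 60, 120, 180 and 240 minutes. The zero wells should be essentially empty. Dividing each count by its no-antibody control gives the escaped fraction. She should add earlier points if 30 minutes already exceeds 0.5, and later ones if counts keep rising.

She can then repeat the depletion at the interpolated 0.5 time, giving each condition its own no-antibody denominator. A reduced fraction there would support a delay.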